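What if the thing I call zero isn't zero? In pull-downs of a protein complex that splicing leaves on RNA, messages that are never spliced seem natural negatives. But some subunits bind them weakly too, so dividing by that background removes real signal.

Bacterial growth tests have a similar trap. Adding the inducer anhydrotetracycline at inoculation can slow E. coli carrying only an empty vector, for unknown reasons. Beside that sluggish control, an inhibitory protein looks harmless. Both references already contain some of the effect being sought.

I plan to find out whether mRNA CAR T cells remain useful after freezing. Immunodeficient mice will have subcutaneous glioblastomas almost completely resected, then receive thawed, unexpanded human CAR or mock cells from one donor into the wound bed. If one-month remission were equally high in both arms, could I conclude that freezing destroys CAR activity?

My reference could also be producing the effect that I'm about to subtract. Mock cells stand where the unspliced RNA and empty vector stood, although no common mechanism is implied. Unexpanded T cells without a CAR can eliminate roughly 80–100% of such residual tumors, possibly by recognizing them as foreign. I could blame the freezer for an endpoint with no room left.

I'll judge activity primarily by change in log bioluminescence during days 2–8, imaging postoperatively and every other day. Expanding for about five days is worth considering to reduce mock cures. Since that window comes from two doses of expanded cells, I'll pilot the thawed product beside fresh cells before fixing the analysis.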